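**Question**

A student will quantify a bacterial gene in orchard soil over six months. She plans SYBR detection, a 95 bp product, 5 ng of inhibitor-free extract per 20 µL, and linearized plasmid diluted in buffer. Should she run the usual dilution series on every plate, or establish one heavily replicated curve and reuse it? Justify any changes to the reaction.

**Model answer**

Her standards and samples differ in background, which biases a calibration if background alters the response. With products of roughly 350–720 bp, it can: DNA-poor standards amplify less efficiently and inflate sample estimates. Such assays call for about 0.05 ng/µL non-target DNA in the whole mix and a comparison of single-well efficiencies.

However, this is a weakness of long amplicons. Hers is only 95 bp, and short products gain little from added DNA, so the reaction needs no change.

She should run the usual series on every plate, with no-template controls and melt curves. That tracks changes in reagents and instrument over six months, which a stored curve cannot.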